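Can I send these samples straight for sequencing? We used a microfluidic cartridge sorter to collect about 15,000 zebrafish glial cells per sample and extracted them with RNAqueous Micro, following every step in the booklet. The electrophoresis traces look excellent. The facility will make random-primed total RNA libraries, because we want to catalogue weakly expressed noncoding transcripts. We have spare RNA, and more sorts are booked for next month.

You could end up cataloguing genomic DNA as rare transcripts. That kit's DNase can leave DNA behind, sometimes even after a second digest. Run qPCR on 2 ng of RNA without reverse transcription, with no-template controls, targeting a reference gene (using primers that amplify genomic DNA) and a multicopy repeat, which detects residue the gene misses. A weak repeat signal alone means traces. If both amplify, digest with Heat&Run and retest. Next month, use RNeasy Plus Micro, whose gDNA Eliminator column alone removes nearly all DNA at low input. Evidence for this ranking is limited, so test those preparations too.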